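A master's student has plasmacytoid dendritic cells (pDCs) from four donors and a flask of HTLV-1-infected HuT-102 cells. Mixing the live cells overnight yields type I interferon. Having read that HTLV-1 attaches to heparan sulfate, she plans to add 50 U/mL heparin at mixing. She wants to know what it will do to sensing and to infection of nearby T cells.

**1. What should she predict?**

She should predict more contacts and more interferon, possibly with no change in transmission. Competition assumes accessible virions, whereas hers sit in an intact surface matrix, the viral biofilm. This probably shields them while heparin's long, charged chains tether the matrix to pDCs. Before borrowing any report of inhibition, she should check whether it used free virus or added heparin during biofilm extraction, which may loosen the matrix.

**2. How should she test the prediction?**

She first establishes contact dependence using infected-cell supernatant and a 0.4 µm transwell, both of which should give little interferon. A soluble TLR7 agonist, with and without heparin, checks pDC responsiveness.

Next she mixes about 20,000 cells of each type across several heparin doses, including zero, and measures interferon at 20–24 hours, comparing within donors.

Parallel low-adherence wells receive fluorescent HuT-102 cells and pDCs at the same ratio. At 4–5 hours she harvests gently, fixes, stains for CD123 and acquires about 8,000 events by imaging flow cytometry. After confirming pairs in the images, she calculates conjugates / (conjugates + single pDCs + single infected cells).

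She then repeats the stimulation using biofilm isolated without heparin, and measures transmission separately with reporter T cells. The envelope's receptor-binding domain serves as her inhibition control and should lower binding, interferon and transmission.

**3. What could she conclude?**

More conjugates and interferon with a steady agonist response would support an adhesion effect. An increase with isolated biofilm would show that cell pairing is not the whole explanation. Neither would prove bridging or establish what happens to transmission. Existing evidence is sparse, so her own titration must confirm the direction and supply the size. She should compare treatments within HuT-102 and avoid extending the result to free virions, disrupted matrix or other viruses.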